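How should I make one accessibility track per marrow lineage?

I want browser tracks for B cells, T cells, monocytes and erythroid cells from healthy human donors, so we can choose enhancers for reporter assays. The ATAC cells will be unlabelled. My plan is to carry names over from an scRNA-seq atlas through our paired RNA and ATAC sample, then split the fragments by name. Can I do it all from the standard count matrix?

You need two matrices, one for naming cells and another for examining enhancers. Every mislabelled cell adds its fragments to the wrong track, which can make a lineage-specific element look shared.

The standard matrix counts peaks. For healthy human marrow, transfer through a paired sample gets broad types wrong more often with peaks than with gene activity, meaning accessibility summed by gene. This is true of both Seurat bridge integration and partial least squares. Less noise after summing is a plausible reason, but it hasn't been confirmed.

Keep your paired sample as the bridge. Count fragments across gene bodies plus the customary 2 kb upstream in both bridge and query, with matching annotation and normalization. In Seurat, build the bridge's ATAC reduction on those scores, project the query into it, and transfer the atlas labels.

Now split the original fragments by label and make depth-normalized coverage tracks. They retain full resolution, since the gene scores only decided which group each cell joined. Name the cells with gene activity, then choose your reporter candidates from peaks.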